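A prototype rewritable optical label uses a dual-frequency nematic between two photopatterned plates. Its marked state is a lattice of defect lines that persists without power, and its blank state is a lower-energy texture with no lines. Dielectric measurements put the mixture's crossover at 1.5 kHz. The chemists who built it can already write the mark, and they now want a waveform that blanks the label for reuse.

The mark persists because an energy barrier separates it from the blank state. Low-frequency drive raises the bulk director without necessarily crossing that barrier, so the lattice can partly regrow afterward. It follows that erasure should destabilize the lines themselves. Strong director fluctuations near crossover do this, although their cause is unsettled.

The waveform should therefore descend through crossover, say from 4.5 kHz to 800 Hz at 8 Vrms over tens of seconds. Stay there until the cell is mostly upright and line-free, cut the power, and confirm that the relaxed label stays blank.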